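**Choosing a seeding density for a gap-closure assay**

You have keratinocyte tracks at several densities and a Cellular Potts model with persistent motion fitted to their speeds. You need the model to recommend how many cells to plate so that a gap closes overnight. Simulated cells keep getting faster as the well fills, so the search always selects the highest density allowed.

**Possible cause:** Simulated cells may be breaking apart and sliding through each other, making predicted closure too quick. Suspect this especially when persistence does not increase alongside speed.

**Action:** Colour cells individually and count their disconnected pieces, accounting for periodic edges. Repeat all densities with connectivity enforced and other settings unchanged. Confirm that solitary cells still migrate realistically, recalibrating if needed.

**Decision:** If the speed gain disappears with the fragments, discard the recommendation, because intact cells may actually slow with crowding. Choose a density only once an intact-cell model matches your tracks.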